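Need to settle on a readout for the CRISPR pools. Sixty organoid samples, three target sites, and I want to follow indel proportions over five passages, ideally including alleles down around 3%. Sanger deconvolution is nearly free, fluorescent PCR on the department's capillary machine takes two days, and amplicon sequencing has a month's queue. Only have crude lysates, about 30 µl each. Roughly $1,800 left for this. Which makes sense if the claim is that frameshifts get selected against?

I'd choose amplicon sequencing and join the queue now. It measures 3% alleles comfortably and follows each one across passages. Sanger deconvolution gets unreliable below about 5 to 10%.

- Test 1 to 2 µl of lysate per PCR, diluting it if inhibited. Aim for at least 1,000 genomes, since extra reads can't rescue low input.
- Make 200 to 280 bp amplicons with adapter tails, then pool each sample's three sites before indexing, leaving 60 libraries.
- Aim for 5,000 to 10,000 reads per amplicon and analyse with CRISPResso2, including unedited controls. A small or shared MiSeq run could fit your budget if you prepare the libraries, but get a quote including indexes.

Fluorescent PCR is the better choice if the month matters, the quote is too high, or you mean sixty samples at every passage. It resolves single bases, which gives you reading frame, but merges alleles of equal length, and you'd need a mixing control to trust 3%.

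For the claim, plot frameshifts as a fraction of edited alleles over passages in each independent culture. In-frame alleles provide the internal comparison, though they can also be damaging in essential domains, so include a neutral target if you have one. Freeze half of each lysate now so a failed plate doesn't cost you a time point.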